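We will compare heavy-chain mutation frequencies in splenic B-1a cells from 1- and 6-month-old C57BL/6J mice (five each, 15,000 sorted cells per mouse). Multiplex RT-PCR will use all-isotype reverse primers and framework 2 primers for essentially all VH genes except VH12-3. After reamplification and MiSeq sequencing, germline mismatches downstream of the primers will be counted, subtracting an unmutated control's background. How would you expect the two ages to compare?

B-1a cells arise largely early in life with germline V segments and then persist by self-renewal. Over months, some acquire somatic mutations and switch isotype, and the all-isotype primers will capture those switched cells.

The omission of VH12-3 deserves a thought, because it encodes a well-known phosphatidylcholine-binding B-1a specificity whose share can change with age. To erase or reverse the trend, however, this one gene would have to contribute a large share of the cells and be more mutated in young mice than in old ones. It is a minority of the splenic repertoire, tends to remain near germline, and is omitted at both ages. Its absence could shift the averages modestly, but should not change their order. Counting downstream of the primers and subtracting the control background also keeps technical mismatches from dominating the comparison.

The 6-month-old mice should have the higher mutation frequency. Expect values near background at 1 month and a clear but modest rise by 6 months, especially in switched sequences, with many IgM sequences still unmutated.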